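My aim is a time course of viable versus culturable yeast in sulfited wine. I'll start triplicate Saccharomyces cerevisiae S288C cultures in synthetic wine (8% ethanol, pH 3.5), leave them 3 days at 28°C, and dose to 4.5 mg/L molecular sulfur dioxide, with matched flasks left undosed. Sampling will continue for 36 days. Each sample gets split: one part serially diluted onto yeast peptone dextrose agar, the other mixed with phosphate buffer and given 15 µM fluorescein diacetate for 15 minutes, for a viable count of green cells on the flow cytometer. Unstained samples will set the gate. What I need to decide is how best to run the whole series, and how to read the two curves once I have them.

I start with what makes a cell green: it needs esterase activity and a membrane that retains fluorescein. Esterases can outlast death, but a leaky cell loses the product and stays dim. Recently killed cells with intact membranes could inflate the early counts, but I would not expect them to sustain a large, bright population for weeks at 28°C in acidic ethanol. Dim corpses could still cross a gate set on unstained cells, so I want a stained, killed control too.

Then I consider the wine carried into the stain. This dose at pH 3.5 implies roughly 200 mg/L free SO2, or about 3 mM. Once buffered towards neutrality, sulfite could cleave some dye outside the cells, while inadequate buffering would dim fluorescein. Neither should imitate bright intracellular staining, and a brief wash removes both problems.

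The buffer and agar also relieve the sulfite stress by raising the pH. Fifteen minutes is too short for multiplication, and 100 µL on a plate is diluted roughly 200-fold at a pH where little molecular SO2 remains, so I would not blame missing colonies on carryover.

I would therefore run the series essentially as planned, washing into neutral buffer, keeping the staining time fixed and checking the gate against heat-killed cells and a propidium iodide counterstain. I would sample closely over the first three days, then weekly, plating neat samples as counts fall and keeping flasks tightly closed while tracking free SO2. I expect colonies to fall within days and bright cells to decline much more slowly. Plotted as cells per mL, a persistent gap beyond that in the undosed flasks estimates the viable but nonculturable population, as defined by enzyme activity and membrane integrity. To learn how many can actually recover, particularly late on, I would remove the sulfite stress from aliquots and look for colonies returning faster than survivors could multiply.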